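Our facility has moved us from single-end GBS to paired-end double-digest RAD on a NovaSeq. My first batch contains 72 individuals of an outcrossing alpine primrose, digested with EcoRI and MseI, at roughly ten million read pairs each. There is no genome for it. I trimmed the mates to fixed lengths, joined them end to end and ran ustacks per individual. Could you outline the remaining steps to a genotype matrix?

Paired reads still need merging across individuals, and at high depth cstacks may silently shed most of the loci they share. Use this route instead.

1. Combine all consensus sequences into an artificial FASTQ with constant high qualities and unique, individual-labelled headers.
2. Cluster it using `ustacks -m 1 -M 2 -N 4`, so that a single consensus counts as a valid stack.
3. Retain clusters drawn from 36 or more individuals.
4. Run blastn among them and keep one sequence per group sharing at least 98% identity. Leaving both alleles in the reference splits their reads and masks heterozygotes.
5. Screen for repeats, since your digest may not favour low-copy DNA.
6. Align with Bowtie 2, call with GATK, and require about eight reads per genotype. Discard SNPs beside the junction between mates, where indels cause artifacts.

This has had little testing beyond a few plant datasets on older software. Build a comparable cstacks catalogue to see whether you gain loci while retaining nearly all of its shared ones.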